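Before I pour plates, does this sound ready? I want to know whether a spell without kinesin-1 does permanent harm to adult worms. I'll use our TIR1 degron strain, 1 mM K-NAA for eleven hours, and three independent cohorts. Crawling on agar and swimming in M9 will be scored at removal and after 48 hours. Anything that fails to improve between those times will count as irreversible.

I'd change it first. Your rule treats time off the drug as time with the protein restored, and takes the first score as the bottom. Yet a destroyed protein can take days to replace, and functions far downstream can be late to register its absence, possibly because earlier deliveries tide them over.

Eleven hours is past the onset for adult crawling, at around six, but short of that for swimming, at around fourteen. Expect crawling to improve while swimming goes from nearly normal to poor. Your rule would call that permanent damage, although swimming may simply need more kinesin-1 than has come back.

Because the behaviours have different lags and depletion runs on into washout, you need their onsets before you can interpret recovery. Map both in your adults from 1 to 24 hours on auxin, staggering starts to keep testing ages equal. Choose the shortest pulse that produces the defect you care about, since longer pulses weaken protein recovery. Measure protein and both behaviours at removal, 24 and 48 hours, against age-matched controls. If swimming declines late and protein is still low, report a delayed defect with reversibility unresolved.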